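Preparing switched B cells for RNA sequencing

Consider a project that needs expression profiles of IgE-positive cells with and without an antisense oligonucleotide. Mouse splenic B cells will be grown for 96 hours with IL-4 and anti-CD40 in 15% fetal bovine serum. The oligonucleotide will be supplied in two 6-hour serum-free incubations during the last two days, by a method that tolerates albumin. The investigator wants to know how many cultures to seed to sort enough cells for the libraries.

Include 2% B-27 in both delivery incubations, and base the seeding estimate on cultures treated that way. An IgE frequency borrowed from uninterrupted serum cultures will overestimate the yield after unsupplemented delivery. Those two breaks deprive the cells of serum glucocorticoid activity and reduce switching to IgE. IgG1 remains close to normal, so monitoring it would not reveal the coming shortfall.

B-27 supplies corticosterone and returns IgE switching to its full level. Use it alongside 5 ng/mL IL-4 and 0.5 µg/mL anti-CD40, then wash the cells into serum medium. For delivery methods that cannot tolerate protein, substitute 100 ng/mL corticosterone or dexamethasone.

The supplement also matters to the sequencing comparison. In serum-containing medium, even two pulses of dexamethasone shift gene expression in IgE-positive cells toward that of antibody-secreting cells. Control and antisense cultures must receive identical incubations and supplementation.

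For each arm, multiply live B cells per culture by the IgE-positive fraction under supplemented conditions and by the expected sort recovery. Divide the required cell number by that yield, round up, and seed that many cultures.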